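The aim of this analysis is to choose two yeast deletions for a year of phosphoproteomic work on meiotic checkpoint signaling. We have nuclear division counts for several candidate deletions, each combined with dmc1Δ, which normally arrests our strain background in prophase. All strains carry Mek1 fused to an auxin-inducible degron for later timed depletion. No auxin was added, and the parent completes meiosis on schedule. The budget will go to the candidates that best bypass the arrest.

Rank the candidates by their effect in strains with untagged Mek1 before committing any money. An uninduced degron can leave as little as a tenth of a protein. Because the arrest requires Mek1, a shortage might release dmc1Δ cells while barely altering division in the parent. It could also help some deletions more than others, changing their order despite the common background.

1. Measure tagged and untagged Mek1 at matched meiotic stages without auxin. Use an antibody to Mek1, since one against the tag misses the reference.
2. Count divisions first in tagged dmc1Δ and the untagged double mutants. Then complete both backgrounds with the wild type and all single mutants.
3. Within each background, subtract the fraction dividing in dmc1Δ from that in each double mutant. Obtain intervals from independent cultures.
4. Fund the largest reproducible differences in the untagged background.

Candidates that work only alongside the tag will be recorded as joint effects, and may still belong to the mechanism. If Mek1 levels and mutant phenotypes agree across backgrounds, the existing counts can guide the choice.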